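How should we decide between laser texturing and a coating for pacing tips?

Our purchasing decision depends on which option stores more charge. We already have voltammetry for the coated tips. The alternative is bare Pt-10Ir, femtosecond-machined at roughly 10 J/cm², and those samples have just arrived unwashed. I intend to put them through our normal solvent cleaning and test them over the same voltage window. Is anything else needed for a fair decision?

If normal cleaning means ultrasound, you could reject texturing unfairly. A single minute in an ethanol bath can fracture the pillars, releasing pieces up to 5–10 µm and reducing storage and capacitance, although the tips look fine. Leaving them unwashed flatters them, because loose nanoparticles contribute temporarily.

Have them sprayed with CO₂ snow, just enough to clear those particles. Expect similar stability, smaller chips (up to 2–4 µm) and generally more retained storage. Data are limited, so inspect the same SEM fields before spraying, after spraying and after cycling. Then compare the stable tips with your coating.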